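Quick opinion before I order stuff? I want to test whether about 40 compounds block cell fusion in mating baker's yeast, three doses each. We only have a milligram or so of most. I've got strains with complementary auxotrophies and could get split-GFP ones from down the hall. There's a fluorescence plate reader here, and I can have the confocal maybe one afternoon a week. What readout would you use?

I'd use split-GFP in the plate reader, with the confocal reserved for hits. It reports cytoplasmic mixing directly and works in tiny volumes. Auxotrophic selection also requires nuclear fusion and later growth, so it would pick up more compounds you don't care about.

Borrow the strains and run a pilot before ordering, because the signal can be weak. Mix equal numbers of log-phase cells at a total OD600 of about 0.2 to 0.5 in 100 µL of low-fluorescence synthetic complete medium, in black, clear-bottom 96-well plates. Spin briefly and leave them unshaken at 30 °C so partners stay in contact. Read GFP from below every 20 minutes for 6 to 8 hours, along with OD. Compare vehicle with a nonmating mixture and, ideally, a fus1 fus2 cross, aiming for a Z′ around 0.5 or better.

Make 10 mM DMSO stocks and test 3, 15 and 75 µM, keeping DMSO constant at no more than 1%. Triplicates fit on about five plates with controls and use only tens of micrograms of each compound. Read immediately after dosing to spot fluorescent compounds, and run a diploid carrying both GFP halves in parallel to catch quenching and toxicity.

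Lost signal could also mean blocked pheromone signaling, so fix hit samples at 3 to 4 hours and save them for your confocal afternoon. Score at least 100 pairs each. A true fusion block leaves paired cells with an intact boundary and no mixing, whereas an absence of shmoos and pairs points upstream.

If the pilot signal is too weak, mate in the same small wells for about 4 hours, wash out the compounds, and spot dilutions on diploid-selective and complete plates. That is cheap and sensitive, and makes a good independent confirmation anyway.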